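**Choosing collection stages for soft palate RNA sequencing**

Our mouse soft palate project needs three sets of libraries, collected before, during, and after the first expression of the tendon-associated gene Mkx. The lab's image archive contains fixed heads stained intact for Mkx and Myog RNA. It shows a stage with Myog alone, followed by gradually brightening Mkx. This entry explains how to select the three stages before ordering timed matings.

The apparent baseline is a whole-mount negative for a transcript that starts faintly. Such preparations can overlook early facial expression, so the "before" libraries could capture a program already underway.

1. Redate both genes using HCR in situ hybridization on fresh-frozen sections. This is the essential step, because neither added probe nor staining outside the palate confirms the archive's negatives.
2. Freeze staged, unfixed heads in OCT immediately, to preserve RNA.
3. Cut the whole soft palate serially at 12–20 µm, because the first domain may be tiny.
4. Fix slides in cold 4% paraformaldehyde for about 15 minutes, pass through graded ethanol, rinse, and prehybridize. Apply both probe sets at 4–16 nM, so that the genes are compared in identical tissue.
5. After amplification, compare several embryos with adjacent no-probe sections, because background can resemble faint expression.
6. Sample progressively earlier, and take the baseline from a stage where sections lack Mkx. Use the first positive stage as "during."

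Direct support comes only from jaw Scx, so measure any palate offset against the archive instead of subtracting a fixed day.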